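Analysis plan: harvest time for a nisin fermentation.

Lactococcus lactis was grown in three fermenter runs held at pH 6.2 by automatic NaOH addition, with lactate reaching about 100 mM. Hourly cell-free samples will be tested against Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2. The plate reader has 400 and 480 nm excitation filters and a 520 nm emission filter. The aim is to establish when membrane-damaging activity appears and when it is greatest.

Calculate the ordinary 400/480 ratio and scale it between intact and fully permeabilized controls on the same plate. That ratio can become meaningless when lactate-rich broth at around pH 4–4.5 dims the sensor and removes its excitation peaks. These fermenters were held at pH 6.2, however, so the samples already match the assay. Lactate at this concentration is not expected to kill the sensor at that pH. No sample adjustment is needed, and the existing filters will serve.

1. Prepare twofold dilutions of each sample in sterile medium at pH 6.2. Several time points may saturate the response when undiluted, and dilution will separate them.
2. Add one volume of sensor suspension to one volume of sample and incubate for 30 minutes. Each plate will also carry sterile medium, a 10 µg/mL nisin control and cell-free blanks.
3. Read emission at 520 nm through both excitation filters, subtract the matching blanks and obtain R = F400/F480.
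4. Express each result as percent intact = 100×(R − Rnisin)/(Rmedium − Rnisin). Values of 50% or less count as active. With nisin, intermediate values represent a mixture of intact and fully permeabilized cells.
5. Define onset as the first time point at which the undiluted sample is active. Define the titre as the reciprocal of the greatest dilution that remains active.
6. Plot titre against time for each run, treating the three runs as the independent replicates. Select the earliest time at which the titre is consistently at or near its maximum.
7. Repeat the assay on unused aliquots from that time and its neighbours to confirm the choice.

The report will give the onset, peak titre and proposed harvest time. An inactive sample will be described as causing no detectable damage to this sensor at the dose and culture conditions tested.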